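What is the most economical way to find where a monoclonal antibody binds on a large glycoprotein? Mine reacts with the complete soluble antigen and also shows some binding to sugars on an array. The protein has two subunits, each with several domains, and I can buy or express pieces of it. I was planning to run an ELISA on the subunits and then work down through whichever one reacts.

Put the whole antigen, both subunits and every domain in your first experiment. Working downward can discard the answer, since a domain may bind strongly when its parent subunit does not, even from identical cells. The evidence covers few antibodies, so let your panel decide. Retain the native isotype and include control antibodies, ideally two per domain.

Next, compare PNGase F-treated antigen with untreated, mock-treated and denatured, reduced samples. Loss after digestion alone implicates glycans. Weaker binding to antigen from GnTI-deficient cells, with its lower mass verified, indicates a need for processed glycans.

In the reactive domain, mutate each N-linked site separately, covering complex glycans as well as oligomannose. Express each titration's area as a fraction of wild type, and check the glycans at low-scoring sites by mass spectrometry.

Most importantly, return to the complete antigen with single knockouts, combined knockouts and a deletion of the region. Unaltered binding suggests compensation or an incidental fragment interaction. If no piece binds, map directly in the assembled protein.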